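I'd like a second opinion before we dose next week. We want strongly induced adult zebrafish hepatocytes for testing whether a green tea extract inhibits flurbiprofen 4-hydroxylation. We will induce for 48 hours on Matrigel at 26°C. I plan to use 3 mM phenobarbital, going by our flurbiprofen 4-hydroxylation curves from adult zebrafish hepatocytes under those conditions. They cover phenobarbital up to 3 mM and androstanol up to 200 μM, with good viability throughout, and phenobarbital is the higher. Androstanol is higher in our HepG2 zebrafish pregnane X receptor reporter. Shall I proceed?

Go ahead with 3 mM phenobarbital. You are basing the choice on the enzyme activity you intend to inhibit, measured in the right cells after the right exposure.

I would have stopped you if you were choosing by the height of the reporter curves. That assay indicates useful concentrations for these two compounds, but it can point to the wrong one when you want the most activity in hepatocytes. I would also have asked for a new ranking if your curves used testosterone, since the order of inducers can change with the substrate. Yours use flurbiprofen and carry phenobarbital well into the millimolar range it needs. The reporter's preference for androstanol therefore has no bearing on your decision, and you do not have to explain it before starting.

Keep the culture and dosing routine that your curves are based on, including your normal vehicle and viability wells. Induce for 48 hours, then measure flurbiprofen 4-hydroxylation with and without the tea extract.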